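Dear colleague,

Staining for RPA, a protein that coats single-stranded DNA, is meant to show how far meiotic yeast trim their broken chromosomes. Yet RPA also forms unexplained clumps, even in mutants that cannot trim, so whole-nucleus brightness should exaggerate trimming. Naming a total after one contributor doesn't remove the others, which brings me to your proposal.

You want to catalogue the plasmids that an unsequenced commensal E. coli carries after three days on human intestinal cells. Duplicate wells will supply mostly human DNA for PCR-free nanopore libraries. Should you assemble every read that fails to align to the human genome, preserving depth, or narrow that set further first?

Your first option defines its target loosely, so unrelated material gets counted too. The unaligned pool is your whole nucleus, and escaped human repeats are your clumps. They can assemble into convincing plasmids, padding your catalogue while real sequences become tangled.

Narrow the set, because non-host reads aren't necessarily bacterial. Random thinning won't help. Select for Dam adenine methylation, which E. coli has, human cells lack, and you can call without a bacterial reference. Basecall with a 6-methyladenine model and preserve the MM and ML tags. As a starting rule, assemble non-host reads with three or more confidently called Dam sites, at least half methylated. Check each plasmid against human repeats, and since small ones may fail the filter, search the rejected reads and use PCR before listing any as absent.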